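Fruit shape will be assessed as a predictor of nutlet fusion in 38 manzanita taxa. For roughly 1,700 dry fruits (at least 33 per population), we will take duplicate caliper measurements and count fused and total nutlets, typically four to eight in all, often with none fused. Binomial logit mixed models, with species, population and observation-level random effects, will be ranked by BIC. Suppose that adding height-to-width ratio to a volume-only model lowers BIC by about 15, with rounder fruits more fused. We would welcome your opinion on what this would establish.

Let's start with what happens to each fruit. Drying shrinks the flesh and calipers can compress it, but small random errors in shape would mostly weaken the relationship. Opening the fruit could split weakly joined nutlets, yet to create our trend it would have to do so preferentially in flatter fruits. With hard, stony nutlets, that seems unlikely to matter much.

Next we have all those zeros. Nutlets fuse in groups, so they aren't independent trials, and we might worry that the binomial model overstates precision. But zeros are expected with four to eight nutlets and a low fusion probability. Our species and population effects accommodate groups that rarely fuse, while the observation-level term absorbs extra variation among fruits.

How much would have to remain? One added parameter costs about 7.4 BIC units with 1,700 fruits, so a drop of 15 implies a likelihood-ratio statistic near 22. Roughly, we would need a further threefold inflation of variance to erase the BIC advantage, and nearly sixfold to lose conventional significance. That is unlikely after those random effects, and simulating zero counts from the fitted model would check it.

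We would therefore have strong evidence that shape predicts nutlet fusion beyond volume alone, with rounder fruits more fused in these taxa. We should report the slope, its interval and predicted fusion across the observed shapes. The result establishes an association, leaving open whether shape causes fusion or whether the two repeatedly evolved together.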